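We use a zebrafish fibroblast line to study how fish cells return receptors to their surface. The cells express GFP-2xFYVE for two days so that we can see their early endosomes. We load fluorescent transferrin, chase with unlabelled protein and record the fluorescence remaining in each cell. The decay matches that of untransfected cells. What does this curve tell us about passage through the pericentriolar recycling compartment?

Fluorescence falls whenever transferrin exits, so total release = direct release from early endosomes + release through the central compartment.

Supplying that compartment requires PI3P. Expressed 2xFYVE sequesters PI3P, mimicking Vps34 inhibition, so Rab11a can scatter and the second term vanish. If direct release compensates, the sum stays unchanged. Your curve therefore cannot establish the route.

Instead, divide centrosome-adjacent Rab11a signal by whole-cell signal in background-corrected confocal stacks, and compare with untransfected cells. Include dim expressers, which can also be affected. The probe evidence comes from mouse fibroblasts, so fish cells need checking.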